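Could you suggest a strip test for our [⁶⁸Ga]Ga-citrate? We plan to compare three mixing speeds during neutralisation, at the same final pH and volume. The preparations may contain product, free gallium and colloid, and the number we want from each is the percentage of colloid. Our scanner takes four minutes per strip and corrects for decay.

Decay during scanning is the usual concern, but your instrument handles it. You will be reading three species by position, which raises the possibility of two merging into one peak. That spoils purity tests on Whatman paper in aqueous acetate when part of the free gallium joins citrate at Rf 0.95. Reports of this vary, so purity work calls for an eluate check, preferably on iTLC-SG silica strips, where the two should separate.

For an overlap to mislead, though, it must join things you need to distinguish. You want only colloid, so both soluble forms belong in the same total.

Use the ordinary colloid test. Spot a few microlitres on iTLC-SG and develop for 8–10 cm in acid-citrate-dextrose solution A. Free gallium and citrate go to the front. After background correction, report 100 × origin counts / total counts.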